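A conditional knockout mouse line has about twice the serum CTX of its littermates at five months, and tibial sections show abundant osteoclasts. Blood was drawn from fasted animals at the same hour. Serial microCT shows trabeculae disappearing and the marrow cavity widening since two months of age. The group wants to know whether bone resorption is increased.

CTX is a fragment released when osteoclasts digest bone collagen. With comparable sampling and clearance, roughly:

Serum CTX ∝ total osteoclast number × resorption per cell.

A product cannot reveal either factor alone. When osteoclasts fail, bone accumulates, and its enlarged surface can carry many more of them. This is the likely reason that mice with barely working cells can have two to three times normal CTX. Dividing by TRAcP 5b cancels cell number only if secretion per cell is unchanged, and the same defect may reduce it. Every dense-boned, osteoclast-rich line therefore needs resorption measured directly in culture, from spleen precursors if bone fills the marrow.

That argument starts from accumulated bone. These mice are losing trabeculae and enlarging their marrow cavities, so their osteoclasts are evidently removing bone. Read CTX as usual:

Relative resorption marker level = mean mutant CTX / mean littermate CTX.

Report this ratio with its confidence interval. If the interval lies above one, conclude that total resorption is increased, in agreement with the scans and sections.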